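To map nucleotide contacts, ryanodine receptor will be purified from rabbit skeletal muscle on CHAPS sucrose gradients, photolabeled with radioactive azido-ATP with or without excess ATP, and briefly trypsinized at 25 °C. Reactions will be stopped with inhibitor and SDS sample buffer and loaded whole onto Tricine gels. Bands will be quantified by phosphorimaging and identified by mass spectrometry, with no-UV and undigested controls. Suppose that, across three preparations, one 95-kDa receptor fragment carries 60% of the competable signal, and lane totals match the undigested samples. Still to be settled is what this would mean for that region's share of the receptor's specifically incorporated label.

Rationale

A fragment's share of the gel signal represents its share of incorporated label only if radioactivity survives processing and remains in the lane. Trypsin could release small labeled peptides that escape the gel, and some photoadducts could break down during handling, either of which would inflate the share of a stable survivor. Here the reactions are loaded whole and digested totals match undigested totals, so appreciable loss caused by digestion is excluded. Phosphorimaging also counts label directly, without the size dependence of protein staining.

The signal must also belong to the receptor. Sarcoplasmic reticulum preparations can contain the calcium pump and glycogen phosphorylase, both nucleotide binders migrating in roughly this range. Either would already appear there in the undigested lane, far below the intact receptor, and would be evident by mass spectrometry. Together with ATP competition and the no-UV control, the planned comparisons adequately cover attribution.

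What remains is that a brief digest captures an unfinished series of cleavages. At the moment of quenching, the sequence making up the 95-kDa fragment may also be present in larger precursors and in smaller products already cut from it. Movement among these species leaves lane totals unchanged, and three preparations digested on the same schedule could reproduce the same mixture. The other 40% therefore need not lie elsewhere in the receptor. This uncertainty runs in one direction, however, because overlapping species can only add to the region's share. It cannot overturn a majority, and the band identifications already planned should indicate how much overlap exists, so a separate digestion series is unnecessary.

The result will be read, with good confidence, as showing that this region holds most of the specifically incorporated label, about 60% and possibly more. That figure describes covalent incorporation, which depends on crosslinking efficiency as well as occupancy. The sole precaution is to assign remaining signal to other regions only where the peptide maps show that those bands lie outside the 95-kDa sequence.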